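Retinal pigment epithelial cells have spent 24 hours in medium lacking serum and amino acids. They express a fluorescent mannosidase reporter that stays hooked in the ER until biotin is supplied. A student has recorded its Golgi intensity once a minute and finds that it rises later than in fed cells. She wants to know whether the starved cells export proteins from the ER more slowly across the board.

Most people would first repeat the experiment with more hooked cargoes. To see why that falls short, write the mean arrival time as

T = R + E,

where R covers biotin uptake and unhooking, and E covers export and travel. Starvation gives ΔT = ΔR + ΔE. Every hooked cargo contains ΔR, so all can be late when ΔE is zero.

We therefore need to replace R, using a mutant FKBP cargo disaggregated by 50 µM SLF ligand. We also need to remove R, using natively SNAP-tagged ERGIC-53. The initial brightening slope of its new peripheral puncta approximates export, although recycling contributes.

Measure all three in fed cells and after 2 and 24 hours of starvation, keeping triggers in the corresponding medium. The early point tests sensitivity to slowing. Fit each released cargo's baseline-to-peak normalised Golgi signal to 1 − exp(−kt), then calculate starved-to-fed ratios of k, or of punctum slope, with confidence intervals.

A general defect predicts three ratios below one. If only the hooked reporter remains slow, either its release or its own sorting has changed, and these data cannot say which.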